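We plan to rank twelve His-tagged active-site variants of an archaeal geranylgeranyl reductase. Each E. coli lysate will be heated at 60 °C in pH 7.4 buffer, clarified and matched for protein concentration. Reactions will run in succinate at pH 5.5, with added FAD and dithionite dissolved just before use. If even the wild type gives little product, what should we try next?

Stale reductant is the usual suspect, but yours will be freshly made.

I would look at the fact that you measure the protein under one set of conditions and use it under another. A concentration describes what was dissolved when it was taken. Protein that withstands a harsh preparation can still drop out in the next buffer, perhaps through slight damage, perhaps by clumping with leftover cell material.

Your samples are matched at pH 7.4 but compared at pH 5.5. Any precipitation in between would make activity read low, and your ranking could reflect solubility more than catalysis.

Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, whereas affinity-purified enzyme stays dissolved. The evidence is limited, but I would drop the heating. Bind each clarified lysate to a little cobalt resin, wash with neutral buffer, and elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Acidify only as you assemble the reactions. Since variants may differ, hold an aliquot of each under assay conditions, spin it, and compare supernatant and pellet on a gel before ranking them.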